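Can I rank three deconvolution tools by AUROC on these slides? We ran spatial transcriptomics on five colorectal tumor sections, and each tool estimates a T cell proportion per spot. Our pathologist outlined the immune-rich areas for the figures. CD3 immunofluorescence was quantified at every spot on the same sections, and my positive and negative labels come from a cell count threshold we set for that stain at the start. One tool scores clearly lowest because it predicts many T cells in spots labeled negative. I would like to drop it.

Best answer: The usual approach is to score predictions directly against the labels, and its flaw appears when "negative" only means that nobody drew around the spot. A pathologist can pass over an entire dense infiltrate, and a tool that detects it is then charged with false positives. Labels of that kind need a blinded second reading of the disputed spots, mixed with outlined and random controls.

Your labels, however, come from CD3 measured at every spot. Each negative was examined and fell below a threshold chosen in advance. An infiltrate left out of the drawings would still be labeled positive, so there is no reason to arrange a regrading.

Go ahead as planned. Compute AUROC and average precision for each tool on each section, using the stain labels, and compare the tools within sections. Treat sections as your replicates, since neighboring spots are correlated. The extra T cell calls count as false positives against your reference, and if that tool trails consistently, dropping it is reasonable.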